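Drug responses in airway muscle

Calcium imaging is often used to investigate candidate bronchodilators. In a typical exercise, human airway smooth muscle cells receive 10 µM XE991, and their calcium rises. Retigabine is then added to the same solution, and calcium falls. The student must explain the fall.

Before proposing a second target, establish how much Kv7 current remains. This XE991 dose removes most Kv7.4 current, leaving little to rescue, but spares roughly half the current through Kv7.5-containing channels. Retigabine can raise that remainder above the starting level.

Identify the dominant subunits by quantitative PCR, then measure the unblocked fraction under voltage clamp. Multiply it by retigabine's fold enhancement at the same voltage. A product near or above one predicts reversal through Kv7 itself. Published findings are mixed, so confirm the prediction by recording with both drugs present.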